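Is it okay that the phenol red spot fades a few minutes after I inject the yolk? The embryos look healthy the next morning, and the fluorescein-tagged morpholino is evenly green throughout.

Yes, that's completely normal. Phenol red is a small dye that quickly diffuses and dilutes out of sight, so it's only there to show you the drop as you inject.

The fluorescein tells you where the morpholino went, and even green in healthy embryos the next morning is just what you want. Carry on as you are, setting aside any dim or patchy ones before scoring.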